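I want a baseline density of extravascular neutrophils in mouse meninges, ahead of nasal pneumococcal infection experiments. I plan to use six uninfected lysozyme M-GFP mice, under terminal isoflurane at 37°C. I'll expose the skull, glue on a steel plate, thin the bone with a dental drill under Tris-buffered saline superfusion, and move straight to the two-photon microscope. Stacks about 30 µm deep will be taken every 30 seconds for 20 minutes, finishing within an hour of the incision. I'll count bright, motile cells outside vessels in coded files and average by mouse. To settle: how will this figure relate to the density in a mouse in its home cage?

Let's start with what skull thinning was designed for, which is viewing cortex without opening the cranium. It relies on the tissue being sheltered from drilling, and our dura, attached to the bone, has less shelter than cortex. Could we be counting neutrophils that we summoned ourselves?

To distort the baseline, they must sense injury, adhere and leave vessels in numbers comparable to the residents before we finish. That can begin within an hour after bleeding, overheating or compression, but substantial accumulation generally takes hours. With superfused, intact bone and only 20 minutes of modest laser exposure, we expect a small addition. Early recruitment should also show itself as cells arresting in venules and counts climbing through the recording.

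We might also worry that lysozyme M-GFP labels macrophages and monocytes. However, macrophages are largely stationary and both are usually dimmer, so our criteria handle this reasonably well, at the cost of missing a few resting neutrophils.

We should therefore get a reasonable approximation of the home-cage density of motile extravascular neutrophils in that region. We can compare the first and last frames, exclude damaged preparations and marrow cavities, and keep the same timing for infected mice.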